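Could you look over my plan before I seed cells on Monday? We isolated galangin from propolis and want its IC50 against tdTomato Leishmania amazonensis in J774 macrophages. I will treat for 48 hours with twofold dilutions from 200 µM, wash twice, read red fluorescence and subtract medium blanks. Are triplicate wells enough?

Galangin is a flavonol aglycone, and your upper doses reach levels where it can make macrophages glow in the red channel. Washes and blanks may leave that light behind, hiding inhibition however many replicates you run.

Treat chamber slides in parallel, stain with Diff-Quik and score 200–500 macrophages per culture. Multiply the percentage infected by the mean amastigotes per infected macrophage, express this relative to vehicle, and fit your IC50 to those values. Interference can start around 30 µM, but that threshold is poorly established, so accept fluorescence only at doses where washed, treated, uninfected macrophages match vehicle.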